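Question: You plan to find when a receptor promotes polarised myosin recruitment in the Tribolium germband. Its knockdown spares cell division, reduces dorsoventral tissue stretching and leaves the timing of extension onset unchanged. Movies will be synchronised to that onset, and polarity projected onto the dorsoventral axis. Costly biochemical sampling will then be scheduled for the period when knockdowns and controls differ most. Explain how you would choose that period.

Model answer: A general developmental delay is the natural worry, but extension starts on time and provides a common reference.

The difficulty is that the groups differ in a second quantity to which the measurement is sensitive. The largest gap may then mark the peak of that quantity. In ion-conductance microscopy, for instance, the probe hovers lower over a strongly charged support, so a charge difference is read as extra thickness in a weakly charged film.

Here, greater stretching may align the controls' junctions better and inflate their score. The samples could be spent on a period when the embryos differ only in shape.

A tissue-scale pull can bring myosin-rich junctions round towards an embryonic axis, raising projected polarity without further recruitment. Results in Drosophila vary among labs, and the beetle needs its own check. I would first plot cell and junction orientation over time. I would then fit I(θ) = m + a·cos2θ + b·sin2θ to each cell's junctions and calculate A = √(a² + b²) before averaging. Shuffling intensities among each cell's junctions would give each condition's noise floor. Keeping alignment as a separate result, I would sample where dA/dt diverges between groups, and postpone sampling if neither it nor A does.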